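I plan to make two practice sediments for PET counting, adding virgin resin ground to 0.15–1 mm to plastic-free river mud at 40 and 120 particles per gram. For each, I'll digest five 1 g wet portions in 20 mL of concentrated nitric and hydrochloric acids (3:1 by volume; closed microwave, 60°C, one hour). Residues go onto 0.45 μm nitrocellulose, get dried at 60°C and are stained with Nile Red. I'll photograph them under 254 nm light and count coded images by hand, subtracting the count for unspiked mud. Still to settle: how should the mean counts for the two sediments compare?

Hot acid can hydrolyse or oxidize PET, but changing the count would require whole grains to vanish or split. One hour at 60°C should mainly etch the surfaces of virgin particles 0.15–1 mm across. Drying at that temperature will not melt them.

The membrane is more vulnerable. Concentrated acid attacks nitrocellulose, and acetone or methanol used to carry Nile Red can dissolve it. Diluting the digest, rinsing well and using a compatible stain solvent, such as hexane, avoids this. Serious damage would be obvious.

Visibility is the likeliest source of loss. Silicates survive digestion and can cover grains, while PET stains relatively weakly and the membrane takes up some dye. These particles are large, however, and both sediments contain the same mud, so a similar fraction should be missed in each. Spreading the residue thinly helps. Blank subtraction removes shared false positives, and 120 particles will scarcely overlap.

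The corrected means should therefore differ about threefold, at or somewhat below 40 and 120 particles per portion if spiking was by wet weight. Particle sampling alone could put the ratio at roughly 2.5 to 3.5. Spiking by dry weight would lower both counts without changing that ratio.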